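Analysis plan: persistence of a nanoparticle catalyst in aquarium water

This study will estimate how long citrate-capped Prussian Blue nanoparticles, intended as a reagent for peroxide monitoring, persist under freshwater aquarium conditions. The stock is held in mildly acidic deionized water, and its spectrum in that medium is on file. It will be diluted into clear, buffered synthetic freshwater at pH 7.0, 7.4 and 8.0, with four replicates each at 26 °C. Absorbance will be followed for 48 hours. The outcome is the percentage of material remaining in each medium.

Each replicate will be normalized to its own absorbance in the test medium immediately after mixing. The spectrum on file is unsuitable as a reference because moving Prussian Blue from water to pH 7.4 blue-shifts its band and reduces it by about a fifth within seconds. This reversible change is not decomposition. Its size also depends on pH, so a shared reference would both overstate losses and distort the differences between media.

1. Each medium will be brought to 26 °C, and a particle-free portion will serve as its blank.
2. Replicates will be started one at a time. Stock will be added, mixed and read within one minute to give A(0).
3. All readings, including references, will be taken at one wavelength. A preliminary scan in the test media will locate the peak, expected near 685–690 nm.
4. Further readings will follow at 2, 3 and 5 minutes, and at 1, 4, 24 and 48 hours. Where the first few minutes show a rapid decline, A(0) will be estimated by extrapolating those readings to the mixing time.
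5. Percent remaining will be calculated from blank-corrected values as 100 × A(t) / A(0), then summarized by mean and standard deviation for each medium.
6. The pH will be checked throughout. Replicates that drift will be flagged, especially at pH 7.0, where absorbance is likely to be most sensitive.
7. A dilution in deionized water will run alongside solely as a stability control.

The step has not been established for this coating in these media, so no fixed correction will be applied. To test reversibility, a freshly mixed aliquot will be returned to the stock's pH, checked for aggregation, and scanned, with correction for the added volume. Recovery of the original spectrum will support an equilibrium shift, and a shortfall will suggest real loss.

Absorbance will be reported as a proxy for intact material, covering only changes after mixing.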